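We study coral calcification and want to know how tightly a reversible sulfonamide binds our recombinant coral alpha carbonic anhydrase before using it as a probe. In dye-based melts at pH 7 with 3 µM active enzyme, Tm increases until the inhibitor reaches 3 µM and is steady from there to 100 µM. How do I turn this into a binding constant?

Anchor a ligand-depletion fit to your inhibitor-free Tm and the 3 µM point, where inhibitor equals enzyme. Exclude the plateau, which would make binding seem too weak because the model expects continued rising. Very tight complexes may dissociate too slowly to equilibrate.

Anchoring is unvalidated for coral enzymes, so test it at pH 5, where affinity drops, using unfolding parameters measured there. Obtain intrinsic constants by dividing each Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), with your sulfonamide's pKa and your own enzyme's zinc-water pKa. They should agree to about twofold.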